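An electron microscope grid can be littered with amyloid fibrils while the same sample barely lights up thioflavin T, the dye meant to report them. I read that this happens when the peptide aggregates with an amphipol polymer, which possibly coats the dye's binding grooves. My general note is that a binding signal depends on access as well as amount.

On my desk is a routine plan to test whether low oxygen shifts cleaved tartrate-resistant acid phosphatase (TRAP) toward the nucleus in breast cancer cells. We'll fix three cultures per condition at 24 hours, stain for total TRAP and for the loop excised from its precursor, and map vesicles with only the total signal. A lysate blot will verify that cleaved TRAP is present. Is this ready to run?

Here too, darkness is being taken as evidence that a structure is absent, although covering it would have the same effect. The loop antibody is my dye, and a fold or bound protein could do what the polymer is suspected of doing. I might then report movement of cleaved TRAP while following precursor. The lysate blot can't protect me, because it unfolds the protein and discards its location.

The plan needs an addition, since vesicles with this staining pattern turn up even where no cleaved TRAP is detectable. Fibrils can be checked by looking at them, but here I need cells whose contents I already know. I'll find parental or mock-transfected cells showing only precursor on a reducing blot at both oxygen levels, and stain and image three cultures per condition alongside the rest. A mismatch that accompanies cleavage alone would be worth confirming on blots of isolated vesicles. If it survives in these controls, my map will carry no isoform label.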